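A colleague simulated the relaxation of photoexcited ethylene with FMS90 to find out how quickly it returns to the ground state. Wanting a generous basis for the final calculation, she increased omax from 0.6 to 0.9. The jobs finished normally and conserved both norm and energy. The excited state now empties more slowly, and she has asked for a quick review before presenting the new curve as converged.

The decay slowed just when omax reached 0.9, which suggests lost spawns. FMS90 uses that number twice. A child's overlap with its parent must exceed omax at the spawning point, and its overlaps with existing functions must fall below omax after back-propagation. Raising it therefore tightens the first test and can discard useful children, even with norm and energy conserved. Dropping to 0.1 loses them through the second test instead. She should report a run with omax between 0.4 and 0.6 and regard the slower curve as a probable artifact.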